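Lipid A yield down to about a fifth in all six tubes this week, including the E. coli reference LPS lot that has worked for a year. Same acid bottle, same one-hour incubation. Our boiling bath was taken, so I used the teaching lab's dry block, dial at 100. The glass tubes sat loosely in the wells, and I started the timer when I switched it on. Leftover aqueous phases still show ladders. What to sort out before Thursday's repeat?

The heating is what I need to fix. The reference lot failed too, and the surviving ladders show uncleaved LPS, so the tubes almost certainly spent too little time near 100 °C. Warm-up used part of the hour, the air gap around the tubes slowed heat transfer, and the dial may also be wrong.

Before Thursday:

- I'll put a thermometer probe in a matching tube holding my usual volume of water, start the block from cold, and log it for an hour. A slow climb to 98 to 100 °C means timing was the main problem. A lower plateau means poor contact or a bad dial, and measuring the block itself will separate those.
- I'll book the boiling bath, or use a beaker of boiling water on a hotplate, which works just as well. If it has to be the block, I need a snug insert or fine sand packed around the tubes, followed by another temperature check.
- I'll freeze the leftover aqueous phases, including any interface material, because most of the missing lipid A should still be there as intact LPS.

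On the day:

- I'll preheat fully, keep the sample liquid below the waterline or block surface, and start the hour only when a dummy tube reaches about 98 °C. PTFE-lined screw caps will limit evaporation.
- I'll run the reference first with the same acid, so heating is the only change. Its usual yield and loss of the ladder will confirm the fix before I commit more sample.
- If the ladder persists at a verified temperature, I'll check the pH, make fresh dilute acid, and extend heating in 30 minute steps, stopping once it clears to limit phosphate and acyl loss.

Once the reference works, I can rescue this week's leftovers by evaporating any chloroform and methanol, lyophilizing, and hydrolyzing again in fresh acid. I'll compare that lipid A with the first crop by TLC or MALDI before pooling.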